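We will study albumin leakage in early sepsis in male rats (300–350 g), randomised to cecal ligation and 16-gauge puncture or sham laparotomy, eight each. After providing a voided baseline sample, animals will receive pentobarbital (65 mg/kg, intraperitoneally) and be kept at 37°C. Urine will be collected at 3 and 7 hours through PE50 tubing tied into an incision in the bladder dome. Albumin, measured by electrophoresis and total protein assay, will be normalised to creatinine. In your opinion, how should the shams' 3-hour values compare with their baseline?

Let's follow the two samples. Our baseline comes from an awake rat through an intact bladder. The 3-hour sample comes from an anaesthetised rat after laparotomy, through a freshly cut bladder with a tube tied into it.

How much albumin could that wound add? As a rough estimate, a healthy young male excretes a few tens of micrograms an hour, while plasma contains about 30 micrograms per microlitre. So one microlitre of plasma seeping in each hour could double our reading. A cut, ligated bladder wall could easily supply several, without visibly bloody urine. Surgical inflammation can also transiently increase glomerular leakage, adding true renal albumin.

Would our measurement remove either contribution? Electrophoresis separates albumin from the abundant small proteins in male rat urine, but wound albumin runs in the same band as filtered albumin. Creatinine corrects for urine concentration, but cannot correct for added protein. Pentobarbital may lower pressure and filtration, but that is unlikely to offset the leak.

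We should therefore expect the shams' 3-hour albumin-to-creatinine ratio to be clearly above baseline, plausibly severalfold, although the size needs measuring. A rise from baseline in the ligated rats would not by itself demonstrate septic leakage, so we must compare them with shams at the same time point. We should also take a sample just after catheterisation and check the sediment for red cells. A pilot collecting from the ureters would help show how much of the background comes from the bladder.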